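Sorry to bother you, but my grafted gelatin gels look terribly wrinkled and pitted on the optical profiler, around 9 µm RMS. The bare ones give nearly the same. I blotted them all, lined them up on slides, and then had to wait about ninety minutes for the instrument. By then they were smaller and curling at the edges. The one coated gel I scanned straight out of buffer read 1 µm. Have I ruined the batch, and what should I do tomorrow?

You very probably haven't ruined it. The gels dried while you waited, which explains the shrinking, the curling and why bare and coated ones look equally rough. The 1 µm reading is your best guide to the real surface, though it is only one gel.

Put them back in their usual buffer now and refrigerate them overnight. Gelatin generally reswells well. Tomorrow, I would do this:

- Let them reach room temperature in buffer, and check that they lie flat and have regained their size.
- Keep them submerged until the instrument is ready. Take out one at a time, wick water away from the edge without touching the face, and scan within a couple of minutes, keeping the timing consistent.
- Measure at least three coated and three bare gels, at three spots each, with identical settings. Include any that never dried.
- Scan one gel repeatedly for ten minutes to learn how long you have. If it changes too quickly, use an immersion objective or AFM in liquid.

If the coated gels return to about 1 µm, carry on and set today's readings aside as drying artefacts. If pits or cracks remain after a full day's soak, drying or blotting has left lasting damage, so use fresh gels for the roughness figures and check coating coverage before using the rest.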